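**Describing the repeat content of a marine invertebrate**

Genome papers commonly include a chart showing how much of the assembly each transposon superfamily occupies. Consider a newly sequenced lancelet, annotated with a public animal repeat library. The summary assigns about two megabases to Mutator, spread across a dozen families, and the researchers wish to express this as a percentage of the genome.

Dividing by assembly length would be premature. A match shows that a stretch of DNA resembles a library consensus, while the superfamily name is simply copied across. If that name is mistaken, all the family's bases land in the wrong category, however strict the score cutoff. Mutator has been reported in lancelets without transposase evidence, so the concern applies here.

Membership is established family by family. Retrieve the twelve consensuses and make six-frame translations. Align these with the catalytic domains of independently verified Mutator transposases, using hAT and P proteins for contrast. Accept a family when its two aspartates, its glutamate and the neighbouring conserved blocks fit the Mutator alignment. A family lacking a transposase qualifies only if its termini and target site duplications tie it to an accepted one. To test sensitivity, confirm that known divergent Mutator elements withheld from the references also pass.

The percentage is then 100 × nonoverlapping bases in accepted families ÷ assembly length. Chart the remainder as unconfirmed. When nothing is accepted, write "none confirmed", which leaves open that old elements have lost the domain.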